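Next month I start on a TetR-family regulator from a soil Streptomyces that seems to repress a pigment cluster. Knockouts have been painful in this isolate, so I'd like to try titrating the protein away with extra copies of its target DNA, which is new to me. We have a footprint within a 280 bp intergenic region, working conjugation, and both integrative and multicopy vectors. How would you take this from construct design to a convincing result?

I'd put the footprinted site, with 10 to 15 bp of native flank on each side, on a high-copy vector such as a pIJ101 derivative. Build one-copy and roughly five-copy versions with varied spacers and flanking terminators. Try the whole 280 bp too, since it may hold additional sites, though its promoters could also soak up activators.

The key control is the same construct with both half-sites mutated, with loss of binding confirmed by gel shift. Conjugate these alongside empty vector, using a nonmethylating donor such as ET12567/pUZ8002 if needed. Keep four independent exconjugants each under selection, and check insert integrity and copy number, because repeats can delete.

Follow pigment per dry weight for about a week on two or three media, including one where the parent barely produces. Measure cluster transcripts by RT-qPCR around pigment onset. Include the regulator's transcript, since these proteins often repress themselves and can compensate for a decoy.

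A convincing result is pigment and transcription rising with site dosage, no response to mutant sites, and repression restored by expressing extra regulator from your integrative vector.

If nothing happens, integrate a gusA fusion to the target promoter. A responding reporter without pigment suggests the cluster needs another signal. If neither responds, try CRISPRi against the regulator, which needs no recombination.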